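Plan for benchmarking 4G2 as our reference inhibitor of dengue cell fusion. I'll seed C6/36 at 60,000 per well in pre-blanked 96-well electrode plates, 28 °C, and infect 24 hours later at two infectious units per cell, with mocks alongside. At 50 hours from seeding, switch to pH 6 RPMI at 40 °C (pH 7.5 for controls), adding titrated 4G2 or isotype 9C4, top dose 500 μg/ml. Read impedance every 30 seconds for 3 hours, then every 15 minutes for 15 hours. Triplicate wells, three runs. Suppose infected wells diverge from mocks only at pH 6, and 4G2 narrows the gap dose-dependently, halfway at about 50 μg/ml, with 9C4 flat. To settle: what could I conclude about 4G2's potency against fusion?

Impedance reflects how cells obstruct current under and between them, and fusion changes those paths as cells merge. Since that is indirect, could the gap be reporting something else? Mocks share the acid and heat, infected wells at pH 7.5 cover infection alone, and 9C4 covers the antibody load. What remains needs both infection and low pH, and is blocked by an antibody against the E protein fusion loop, which makes fusion the convincing explanation. The signal need not be exactly proportional to the number of fused cells. Some curvature could shift the midpoint modestly, but inhibitors benchmarked against 4G2 will be read on the same scale.

I could conclude that 4G2 specifically inhibits dengue-induced cell fusion, with an IC50 of about 50 μg/ml in this assay, or roughly 0.33 μM IgG. The top dose is tenfold higher, which should help define the plateau. I'll fit the normalised infected-minus-mock gap over a fixed time window, report the spread across the three runs, and use that as our reference value.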